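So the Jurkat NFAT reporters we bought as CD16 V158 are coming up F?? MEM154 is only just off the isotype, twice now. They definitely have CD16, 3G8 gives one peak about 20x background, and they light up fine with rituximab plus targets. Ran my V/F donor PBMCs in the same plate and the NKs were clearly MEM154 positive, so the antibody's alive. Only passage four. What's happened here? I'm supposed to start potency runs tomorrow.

They're probably still V158. MEM154 can barely stain a V transfectant that is clearly 3G8-positive, probably because engineered lines often carry far less CD16 than primary NK cells. Your donor control shows that the antibody works, but not that it can detect V on these Jurkats. A mislabelled F line is the runner-up, and both variants respond to rituximab.

- Settle it by Sanger sequencing the transgene from cDNA, with a control lacking reverse transcriptase. Request the supplier's construct sequence and lot verification today (V158 may be listed as V176).
- If you restain, use washed cells, titrated MEM154 and a bright secondary, omitting human IgG or Fc block, which can compete.
- Interpret MEM154, or its ratio to 3G8, only if sequence-verified V and F Jurkats with similar 3G8 staining separate reproducibly alongside yours. Otherwise, weak staining tells you nothing about the variant.

Run tomorrow with your reference standard, but record the line as CD16-positive, residue 158 unconfirmed, until you have the sequence.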